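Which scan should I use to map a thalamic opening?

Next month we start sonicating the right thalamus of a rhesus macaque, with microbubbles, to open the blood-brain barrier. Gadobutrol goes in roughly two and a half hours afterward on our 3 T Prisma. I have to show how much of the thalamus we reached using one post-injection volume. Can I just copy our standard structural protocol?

**Accepted answer**

Most people repeat their MPRAGE, but weakly enhancing gray matter can blend into its surroundings there. They then try FLASH, which evens out the background yet leaves gadolinium-filled vessels looking like leaks.

Choose T1-SPACE, the T1-weighted 3D variable-flip-angle turbo spin echo, with TR around 700 ms and TE around 6.4 ms. Flowing blood fades along the echo train while leaky tissue remains bright. Outline those patches, discounting choroid plexus and sluggish veins.

Experience differs across sites and the gain is unquantified, so compare it with gradient echo in a few sessions before committing.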